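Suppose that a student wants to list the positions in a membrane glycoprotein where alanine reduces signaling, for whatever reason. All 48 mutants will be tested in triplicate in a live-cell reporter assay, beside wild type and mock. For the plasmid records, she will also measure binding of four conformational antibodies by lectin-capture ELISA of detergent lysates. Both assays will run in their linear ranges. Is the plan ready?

The antibodies will meet a protein removed from its normal surroundings, and a verdict on shape can change with the way a sample is presented. For reasons still unknown, mutants that bind well in a lysate ELISA can look misfolded when stained in cells. That could well happen here.

To spoil the list, however, a reassuring ELISA value would have to influence it, either by deciding which mutants get tested or by supporting a claim that a defective mutant is properly folded. It does neither. Every mutant enters the reporter assay, and a loss of signaling counts whatever its reason. A misfolded mutant that fails to signal belongs on the list and will appear there.

The plan is ready. She should subtract mock, compare each mutant's signaling with wild type, and file the ELISA values as binding after solubilization and lectin capture.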